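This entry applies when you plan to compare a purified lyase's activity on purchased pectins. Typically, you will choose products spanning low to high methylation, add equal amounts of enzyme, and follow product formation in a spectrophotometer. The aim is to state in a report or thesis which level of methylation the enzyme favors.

1. Measure every product's size distribution, methylation, galacturonic acid and acetylation. Labels can mislead, and size can dominate a simple ranking. Smaller pectins often react faster, which I think reflects their shorter chains.

2. Test your enzyme's sensitivity, since lyases differ. Compare polygalacturonic acid with intact and sonicated methylated pectin at 0.1 and 2 mg/mL. Confirm that sonication cut size and left methylation alone.

3. Disentangle the properties, for example with about fifteen pectins at 0.5 mg/mL, excluding rhamnogalacturonans. Regress rate on the four standardized measurements plus methylation squared. Make sure size and methylation are not tightly correlated, and omit each product in turn so that no bottle decides the answer.

4. Collect curves from 0.01 to 2 mg/mL on high-molecular-weight pectins near 0, 55 and 80% methylation, because preferences driven by Km fade as substrate rises. Inspect for substrate inhibition. Compare Km and Vmax/Km, giving only the latter if saturation is not reached.

5. State a preference, with its concentrations, when steps 3 and 4 agree. Otherwise, name just the faster product and the concentration used.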